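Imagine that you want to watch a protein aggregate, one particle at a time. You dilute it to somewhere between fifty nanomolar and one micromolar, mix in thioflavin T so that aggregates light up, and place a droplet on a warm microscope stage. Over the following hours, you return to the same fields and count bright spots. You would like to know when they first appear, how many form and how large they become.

How much dye should go in? Many of you will say twenty micromolar, as in a plate reader, or at least a comfortable excess. But this dye sits in the reaction while the protein assembles. With dilute full-length p53, ten micromolar is enough to inhibit aggregation, possibly by binding the assembling species. You would see few spots and conclude that your protein hardly aggregates.

So begin at one micromolar. For p53, that shows individual aggregates without significantly disturbing them, even with one micromolar protein. You don't need an excess. If the picture is noisy, average about fifty frames of fifty milliseconds and bandpass filter it before reaching for more dye.

Now, that advice comes from one protein with mostly amorphous aggregates, so test your own. Take the most dilute sample that aggregates measurably, and grow it with zero, half, one, five and ten micromolar dye. Afterwards, bring them all to one dye concentration so that they stain alike. Compare numbers, areas and intensities. Your choice is the smallest amount that you can follow live and that matches growth without dye.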